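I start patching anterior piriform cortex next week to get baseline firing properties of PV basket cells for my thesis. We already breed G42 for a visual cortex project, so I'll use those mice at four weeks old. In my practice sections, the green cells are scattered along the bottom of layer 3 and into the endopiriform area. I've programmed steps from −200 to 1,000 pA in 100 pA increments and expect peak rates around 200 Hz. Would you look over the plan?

Your green cells are scattered and deep, which suggests the transgene is picking out a different population here. Piriform G42 cells are not fast-spiking. Plan for strong adaptation, about 450 MΩ, spikes 1 ms wide and peak rates near 70 Hz. For a thesis on piriform PV cells generally, switch to PV-Cre.

To check this in your colony, compare G42 density and depth with PV-Cre sections. Then patch both lines, adding green neocortical cells from the G42 slices. Normal fast spiking there argues against a preparation problem.

Your 100 pA increment corresponds to about 45 mV at 450 MΩ and could jump straight past rheobase. Use 5–10 pA for passive measurements and 10 pA near threshold. Digitize at 20 kHz, or faster for the controls.

Next, z-score resistance, time constant, rheobase, half-width, peak rate, sag, adaptation ratio and interval variability, and run Ward's clustering. If G42 separates from PV-Cre, describe it separately. Stain for PV too, since its expression in these cells is unknown and the figures above rest on little data, all from young mice.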